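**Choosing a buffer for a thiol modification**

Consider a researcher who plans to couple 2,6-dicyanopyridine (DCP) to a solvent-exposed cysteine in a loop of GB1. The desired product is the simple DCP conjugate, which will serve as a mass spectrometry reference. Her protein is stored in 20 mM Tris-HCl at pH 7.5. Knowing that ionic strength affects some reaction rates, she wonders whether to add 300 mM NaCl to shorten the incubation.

The answer depends on which bond is being made. Salt matters when free cysteine is condensed onto the nitriles of DCP that is already on the protein. For GB1, overnight exposure to 10 mM cysteine gives no condensation in the absence of salt and a single addition in 300 mM NaCl. Anyone building a lanthanoid-binding tag should therefore use 0.5 M cysteine with 300 mM NaCl for 30 minutes, conditions also effective on ERp29 and maltose binding protein, and verify the double adduct by its 208 Da gain in intact mass.

This researcher, however, is making only the bond between the protein's thiol and the pyridine ring. NaCl does not make that reaction faster, and her product is meant to keep both nitriles.

The ordinary procedure is therefore correct. She should make sure the thiol is reduced, incubate with the DCP reagent for the usual time, remove the excess, and confirm attachment by mass. She can do all of this in her existing 20 mM Tris buffer.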